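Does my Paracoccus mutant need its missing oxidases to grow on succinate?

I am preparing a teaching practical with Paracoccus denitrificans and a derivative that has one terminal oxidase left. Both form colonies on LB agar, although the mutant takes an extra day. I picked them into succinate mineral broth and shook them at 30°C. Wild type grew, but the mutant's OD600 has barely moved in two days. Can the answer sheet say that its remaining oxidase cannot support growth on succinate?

A growth curve reflects where the inoculum came from as well as what is in the flask. Your cells went from undefined to defined nutrients and from a surface to liquid simultaneously, so the flat line could mean that they simply cannot get started after that transfer.

There is a precedent in Bordetella bronchiseptica. A strain with only its aa3-type oxidase fails in defined broth when taken from blood agar, but grows at roughly the wild-type rate after passage on an agar version of that broth. The reason is unknown, and the evidence is qualitative and limited to one background. Here is how to find out whether it applies to yours.

1. Pour plates of your succinate medium with about 1.5% agar. Include exactly the same trace elements and supplements, because the aim is to let cells meet the new nutrition while still on a surface.
2. Restreak typical LB colonies of both strains once on these plates. Incubate at 30°C and inspect daily until you can pick colonies, allowing the mutant longer.
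3. Have fresh LB plates of both strains ready on the same day.
4. Suspend cells from each kind of plate in mineral broth and start cultures at the same OD600. Use at least three independent cultures per strain and plate type, with identical volumes and shaking. This comparison is what answers your question.
5. Track OD600 and viable counts, since turbidity does not tell you whether cells are alive.

If the mutant grows only when taken from succinate agar, culture history is the likely explanation. Sequence the recovered culture against its parent stock to check for a suppressor, and put the extra plate into the class protocol for both strains. If it fails from both agars, or will not form colonies on succinate agar while wild type does, you have grounds for describing a defect in that medium.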